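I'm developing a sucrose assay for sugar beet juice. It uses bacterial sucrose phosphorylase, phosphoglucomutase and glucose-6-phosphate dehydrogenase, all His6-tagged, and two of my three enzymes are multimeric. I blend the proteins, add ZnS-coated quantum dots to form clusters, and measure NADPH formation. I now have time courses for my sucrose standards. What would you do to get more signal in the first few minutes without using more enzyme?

Early signal from a clustered cascade depends on how readily intermediates reach the next enzyme. His6 tags attach to ZnS so quickly and firmly that neighbors are probably chosen during pipetting. Blending the proteins gives up control over this. Loading in reaction order generally yields more flux than blending, and loading backward yields less.

Make one reagent by adding phosphorylase to dots in buffer, then mutase, then dehydrogenase. Mix gently and leave 10 minutes after each protein.

Make another by alternating: a third of the dots, phosphorylase, another third, mutase, the last third, and dehydrogenase. Leave 10 minutes between additions here too. On quantum dots this can be faster still, presumably because new surface captures more protein.

The evidence is limited and labs disagree, so check both against your present blend and a dot-free reagent in triplicate. Hold enzyme concentrations and final incubation constant, start with sucrose, phosphate and cofactors, and switch off plate shaking. Keep the fastest, titrate the dots at fixed low nanomolar enzyme levels, and rerun your standards.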